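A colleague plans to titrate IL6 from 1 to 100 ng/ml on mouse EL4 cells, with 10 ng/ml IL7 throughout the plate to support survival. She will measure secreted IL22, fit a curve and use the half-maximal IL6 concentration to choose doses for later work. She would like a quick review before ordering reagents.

Most people would subtract the zero-IL6 well and fit what remains. That leaves IL7's contribution in the curve, because in EL4 cells IL7 raises the response to 10 ng/ml IL6 despite inducing no IL22 alone. Her half-maximal dose might therefore not transfer to other media.

She should titrate washed cells with and without IL7, express IL22 per viable cell, subtract each series' own zero and compare the effects dose by dose. Since EL4 cells grow without IL7, she should use the IL7-free curve for IL6's own potency and report the other separately.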